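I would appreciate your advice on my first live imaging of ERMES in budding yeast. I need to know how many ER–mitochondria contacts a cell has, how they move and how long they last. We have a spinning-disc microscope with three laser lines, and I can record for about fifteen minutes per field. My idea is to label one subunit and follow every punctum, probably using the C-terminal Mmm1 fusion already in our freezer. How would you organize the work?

The choice of subunit matters most. Expect about a quarter of cells from that freezer strain to contain Mmm1 puncta that are apart from mitochondria and the rest of ERMES. Growth and mean counts can look normal while you follow objects that are not contacts.

1. Fuse your fluorophore to the C terminus of Mdm12 or Mdm34 at the endogenous locus, and label the mitochondrial matrix in another colour.
2. Record both channels through entire cells, with planes 0.2–0.3 µm apart. Judge association within planes, allowing puncta to sit alongside the matrix.
3. If Mmm1 is unavoidable, apply that test to every punctum and use your third laser for a partner subunit. Give the percentages of puncta rejected and cells containing them. The one-quarter estimate rests on limited evidence, so your strain may differ.
4. Recheck association in every frame. Accept new puncta once they have lasted a minute. Accept merging or splitting only when it is visible in one plane, with a minute in each state.
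5. Treat track durations as minimum lifetimes, because contacts will generally outlast your recording.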